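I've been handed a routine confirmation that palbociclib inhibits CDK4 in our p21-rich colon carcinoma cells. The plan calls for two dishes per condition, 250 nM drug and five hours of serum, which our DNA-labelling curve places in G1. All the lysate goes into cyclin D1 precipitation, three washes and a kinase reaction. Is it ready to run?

I needn't worry about harvesting in the wrong phase, given the labelling curve. But everything rests on one purified fraction. Purification strips away a reversible inhibitor, and the fraction may hold different complexes after treatment. My beads will carry essentially drug-free CDK4, with or without p21, so I could report failure when the drug had worked.

Under these conditions, cyclin D1 pull-downs keep both T172 phosphorylation and activity despite reduced pRb phosphorylation in the cells. The loss appears in p21 pull-downs, presumably because the active kinase no longer carries p21. I can't use either to predict the other.

So the plan needs changing. I'll reserve whole lysate for phospho-T826 and total pRb, and make that ratio my confirmation. The rest will be divided among cyclin D1, cyclin D3 and p21 antibodies. A fall with p21 will count only as support, because CDK2 or CDK7 inhibition also causes it. Unchanged cyclin-bound activity won't make me raise the dose.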